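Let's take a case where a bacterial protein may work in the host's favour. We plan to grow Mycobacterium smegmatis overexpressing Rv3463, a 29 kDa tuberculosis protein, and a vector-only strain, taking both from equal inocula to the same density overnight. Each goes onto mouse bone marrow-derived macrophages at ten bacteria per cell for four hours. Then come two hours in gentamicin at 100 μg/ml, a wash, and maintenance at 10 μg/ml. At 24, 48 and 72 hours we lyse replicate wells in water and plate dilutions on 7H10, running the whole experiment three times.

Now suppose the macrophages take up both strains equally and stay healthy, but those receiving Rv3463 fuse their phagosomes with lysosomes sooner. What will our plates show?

Our plates should show fewer colonies from macrophages given the Rv3463 strain than from those given the vector strain, probably by 24 hours and continuing at 48 and 72. Macrophages clear M. smegmatis fairly well, so both counts may fall, with the Rv3463 counts falling sooner.

Each colony represents a bacterium or small clump that was alive when we lysed the cells. Earlier fusion with lysosomes exposes bacteria sooner to acid and degradative enzymes, leaving less time to multiply and fewer survivors. Because uptake is equal and the macrophages stay healthy, the gap reflects survival inside them.

We might wonder whether gentamicin entering the cells could erase that gap. It would have to kill nearly all the bacteria in both groups, but it crosses membranes poorly, the high dose is brief, and both groups receive the same low maintenance dose. What enters by pinocytosis collects mainly in lysosomes, which would, if anything, reinforce the difference. We should thus recover fewer of the very bacteria that make the protein.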